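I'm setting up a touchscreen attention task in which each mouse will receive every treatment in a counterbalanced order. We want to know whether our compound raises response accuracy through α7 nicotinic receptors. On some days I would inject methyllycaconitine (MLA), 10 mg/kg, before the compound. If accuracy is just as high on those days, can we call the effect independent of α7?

That result alone would be inconclusive. MLA is potent in vitro, but your dose appears to occupy only about a sixth of α7 receptors in mouse brain, so your compound could work through the rest.

Labs differ in their results with MLA. Add sessions with vehicle, a known selective α7 agonist, and that agonist plus MLA, keeping your route and timing. Since you're still designing, a workable option is a blocker chosen for measured brain occupancy, such as NS-6740, which fills nearly all these receptors at 10 mg/kg subcutaneously. Use whichever blocker demonstrably removes the known agonist's touchscreen benefit.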